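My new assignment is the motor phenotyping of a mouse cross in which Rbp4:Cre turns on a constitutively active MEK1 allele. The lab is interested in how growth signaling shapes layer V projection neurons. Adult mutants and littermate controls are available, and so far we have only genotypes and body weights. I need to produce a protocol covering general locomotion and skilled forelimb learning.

Most people would begin by limiting daily food and trusting a 90% weight floor. With this cross, that can end in illness or death. The driver recombines in liver as well as cortex, and the resulting oversized liver may disguise lost body mass. Nobody has established why or how often the animals die.

So I'll verify recombination and relative liver weight in a few mice, and leave the cohort freely fed apart from a 2-4 hour fast before each day's 5-minute reaching test. Keeping it brief preserves motivation. Controls get identical treatment, and the pilot starts at two hours.

Beforehand come seven days of sucrose pellets, two of chamber familiarization and two of shaping, with 20 reaches needed to qualify. My measure is the fraction of attempts that succeed. I'll assess condition every day and halt fasting for veterinary review if a mouse looks unwell.

For locomotion, shorter paths could simply mean a sick body. Littermates can't settle that, so any layer V claim must await a manipulation confined to brain.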